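An uptake assay is supposed to tell you whether a transporter works. But protect a succinate transporter with a few millimolar TCEP, a routine reductant, and healthy protein can appear dead. TCEP probably occupies the substrate's site, helped by overwhelming numbers, though acidity may also matter. Notice that calling something an additive doesn't keep it out of the chemistry.

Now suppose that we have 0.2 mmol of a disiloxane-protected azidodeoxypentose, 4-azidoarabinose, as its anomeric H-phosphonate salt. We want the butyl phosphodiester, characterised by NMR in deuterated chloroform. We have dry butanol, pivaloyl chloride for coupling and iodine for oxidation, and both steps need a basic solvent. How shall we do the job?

Whatever we pour in will be far more concentrated than either reactant, so any slight ability to compete gets multiplied enormously. Our solvent stands where TCEP stood, and the site open to it is the anomeric carbon, bearing an activated phosphorus group that leaves readily. Reach for the textbook choice, pyridine, and a major share of the sugar can end up as an N-glycosyl pyridinium salt.

The biochemist can omit the additive. We still need a base, so we choose one too crowded to attack carbon easily: 2,6-lutidine. Take 2–4 mL, five equivalents of butanol and 4.5 of pivaloyl chloride. Give it about a day, and let ³¹P NMR tell you when to stop. Then cool in ice and add 1.5 equivalents of iodine in 50:1 lutidine/water, again with no pyridine. Count on about 40% yield.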